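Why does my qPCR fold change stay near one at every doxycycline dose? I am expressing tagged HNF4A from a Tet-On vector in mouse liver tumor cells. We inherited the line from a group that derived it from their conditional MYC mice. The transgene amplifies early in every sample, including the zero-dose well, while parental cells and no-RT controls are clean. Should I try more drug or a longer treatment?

First ask how MYC was controlled in those mice. A common liver model uses the Tet-Off activator tTA, and tumor lines derived from it keep that protein. It would drive your HNF4A promoter without doxycycline, then give way to rtTA when you add drug. Expression would be high at both ends of your dose range, and neither longer treatment nor tetracycline-free serum would give you an off state.

That is an inference until you test it. Put a Tet-responsive reporter with no rtTA into the parental line. If it is bright and doxycycline dims it, you have resident tTA.

Next, compare treated and untreated cells at 0, 24 and 48 hours. Report ΔCt (transgene Ct minus reference Ct) beside the fold change, 2^(untreated ΔCt − treated ΔCt), so the baseline stays visible. Track parental growth too, since the drug may be turning off MYC.

If tTA is confirmed, study sustained expression using several clones and identically selected fluorescent-protein-only controls, or use cumate for timed expression.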